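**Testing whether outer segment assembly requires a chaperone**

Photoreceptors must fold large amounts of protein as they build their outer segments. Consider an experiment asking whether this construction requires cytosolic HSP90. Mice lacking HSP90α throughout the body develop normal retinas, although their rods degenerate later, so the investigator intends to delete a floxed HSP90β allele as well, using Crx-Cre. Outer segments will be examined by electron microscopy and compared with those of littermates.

Begin by securing BAC-Crx-Cre and confirming that the breeders really carry this 219-kb bacterial artificial chromosome construct. It recombines in the neural retina, with no detectable recombination in the retinal pigment epithelium. Simply requesting "Crx-Cre" may bring the 12-kb line, which deletes in that epithelium along with the photoreceptors.

The two drivers give different answers to this experiment. Double knockouts made with the 12-kb line have whorls in the photoreceptor nuclear layer, small bodies and misaligned teeth, the last two probably because of deletion beyond the neural retina. Their retinal defects cannot simply be assigned to photoreceptors. Double knockouts made with the BAC line reach normal size and have grossly intact early layers, yet most of their photoreceptors build no outer segment.

Next, breed the single knockouts as controls, without treating their health as a test of driver specificity. When HSP90α is present, loss of HSP90β leaves the retina normal with either line. Unwanted deletion can stay invisible until the backup has gone.

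Establish protein loss by staining retinal sections for HSP90β, comparing the photoreceptor layer in mutants and controls. Grinding up the retina for an immunoblot is quicker, but the inner retina retains HSP90β and the blot misses its disappearance from photoreceptors.

Fix eyes for microscopy on postnatal day 9. At this age both layering and outer segment formation can be judged. Degeneration follows rapidly, leaving only a few rows of photoreceptor nuclei by day 17, when a missing outer segment could merely belong to a dying cell.

Finally, match the claim to the evidence. Orderly layers in BAC animals do not exclude a role for HSP90 in layering, since the other driver might delete earlier, more widely or more thoroughly within the retina. Make outer segment formation at day 9 the primary outcome of the experiment.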